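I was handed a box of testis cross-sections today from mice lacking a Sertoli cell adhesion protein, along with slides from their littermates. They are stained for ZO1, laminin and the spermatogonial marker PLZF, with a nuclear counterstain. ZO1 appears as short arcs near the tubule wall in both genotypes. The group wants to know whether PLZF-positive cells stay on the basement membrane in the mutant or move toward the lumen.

Can these slides answer that? They would let me down if I had to say whether the ZO1 network was continuous. A section meets that mesh edge-on, so even a badly fragmented one can give ordinary basal arcs, and I would need confocal stacks of whole-mount tubules to see the breaks. But I have been asked where cells sit between the wall and the lumen, and a cross-section displays exactly that axis. I will use the slides I have.

With the genotypes hidden, I will choose round tubule profiles, since oblique cuts distort distances, and sample comparable stages in each animal. For every PLZF-positive cell, I will measure the distance from its nucleus to the laminin layer and note whether it lies basal or adluminal to the nearby ZO1 signal. Then I will calculate the fraction of displaced cells for each mouse and compare genotypes, treating mice as the replicates. My report will describe germ cell position, with ZO1 serving as a landmark.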